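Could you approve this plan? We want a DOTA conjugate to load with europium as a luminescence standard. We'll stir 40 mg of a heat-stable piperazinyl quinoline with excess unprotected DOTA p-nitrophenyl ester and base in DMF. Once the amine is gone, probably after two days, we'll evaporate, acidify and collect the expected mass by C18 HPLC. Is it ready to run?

Your signal to stop is the loss of starting material, but what you collect is one exact mass. Those needn't account for the same molecules. A substrate can form the intended bond and also pick up removable groups elsewhere, and a purification then rejects it along with the real impurities.

With this reagent, some conjugate can carry one, two or three extra p-nitrophenyl groups on the chelator. Their origin isn't established. Your column would separate these later-eluting forms from the product, and you would lose their whole share of your standard.

They revert to product on heating, so add a step. When the amine has gone, search the LC-MS data for the amine's mass plus 386.18, and for three further steps of 121.02. If the heavier forms are there, stir the reaction at 70 °C for 3 hours. Do this before evaporating or acidifying, since removing the base should slow the cleavage. Check on a cooled sample that they have disappeared and the product peak has grown, and then run your column.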